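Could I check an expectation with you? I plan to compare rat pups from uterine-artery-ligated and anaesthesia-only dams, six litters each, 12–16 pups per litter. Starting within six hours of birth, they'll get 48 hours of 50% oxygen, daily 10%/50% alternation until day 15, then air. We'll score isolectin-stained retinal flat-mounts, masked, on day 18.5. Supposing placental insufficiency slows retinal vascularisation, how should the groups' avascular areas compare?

Rat retinal vessels grow outward from the optic disc over roughly the first two weeks after birth. Alternating 50% and 10% oxygen holds that growth back, leaving an avascular rim at the periphery. By day 18.5 your pups will have had only three and a half days in air, so the controls should still have a measurable rim, with plenty of room for the other group to be worse.

Your opening 48 hours at 50% is twice the usual first exposure, so could that alter the comparison? It adds one hyperoxic day to about two weeks of cycling, and might shift overall severity somewhat. To hide a group difference, though, it would have to nearly arrest vessel growth in both groups or let both vascularise completely. One more day of moderate hyperoxia is very unlikely to do either. Both groups get the same schedule, and you are comparing them with each other, so I would keep it.

Litters of 12–16 give the competition for milk that helps this model produce retinopathy, and that range also applies to both groups. Littermates share a dam and her treatment, so I would express avascular area as a percentage of total retina, which allows for smaller eyes in growth-restricted pups, and compare six litter means per group or use a mixed model.

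If placental insufficiency slows vascularisation as you suppose, the vascular front will have travelled less far by the time you collect the eyes, with the size of the gap depending on how strong the slowing is. Pups from ligated dams should therefore have a larger percentage of peripheral avascular retina than pups from anaesthesia-only dams.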